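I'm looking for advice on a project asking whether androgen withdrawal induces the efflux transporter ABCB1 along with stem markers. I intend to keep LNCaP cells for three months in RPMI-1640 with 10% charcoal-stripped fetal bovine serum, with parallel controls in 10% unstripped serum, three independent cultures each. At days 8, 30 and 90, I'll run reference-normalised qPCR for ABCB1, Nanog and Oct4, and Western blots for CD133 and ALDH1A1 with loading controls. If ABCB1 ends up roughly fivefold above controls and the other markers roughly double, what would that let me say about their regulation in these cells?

The main thing to weigh is that charcoal also removes other steroids, thyroid hormone, lipids and some growth factors. For that to overturn your interpretation, those losses would have to drive most of the response. LNCaP cells depend strongly on androgen receptor signalling for growth and luminal differentiation, and losing it is a dominant effect of stripped serum in this line. Other components may influence the size of the changes, but androgen loss is the likeliest driver.

Three months also allows selection, so a higher population average could reflect enrichment of cells already expressing these markers as well as induction within cells. Your time course helps: a rise by day 8, before much turnover, would favour induction, whereas a late rise fits either slow adaptation or selection. Neither would undo the population-level finding.

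You could therefore say that prolonged androgen-depleted culture raises ABCB1 mRNA about fivefold, alongside roughly doubled Nanog and Oct4 transcripts and CD133 and ALDH1A1 proteins. That supports your hypothesis that ABCB1 rises with a stem-like expression pattern during androgen withdrawal. It would not establish direct repression by the receptor, a shared regulator, co-expression in the same cells, or functional efflux and stemness. To make the androgen attribution explicit, add a stripped-serum arm with roughly 0.1–1 nM dihydrotestosterone from the start, using KLK3 to confirm restored signalling. I would expect that to prevent much of the increase.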